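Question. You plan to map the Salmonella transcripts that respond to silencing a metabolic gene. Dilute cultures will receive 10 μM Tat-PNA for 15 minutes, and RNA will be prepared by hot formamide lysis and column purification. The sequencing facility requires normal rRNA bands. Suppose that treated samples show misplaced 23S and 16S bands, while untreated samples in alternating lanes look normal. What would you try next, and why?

Model answer. An unevenly running gel is the first thought, but it would hardly spare every other lane. The fault follows the treatment, yet is observed only after processing. That leaves two possibilities: the treatment changed the molecules in the cells, or it changed how they emerge from the procedure. Repeating the same procedure cannot distinguish them.

For Tat-PNA and hot formamide, the second is a known outcome, although its mechanism is not understood. The large rRNAs shift in apparent size even after column purification. Blaming the knockdown would mean abandoning a usable target or needlessly lowering the dose.

I would keep the treatment and change the lysis. I would treat fresh cultures with targeting or scrambled Tat-PNA, since the test needs whole conjugates and free Tat can miss the artifact. Half of each would be extracted as before. The rest would be stabilised with RNAprotect, incubated with 0.5 mg/mL lysozyme in TE for five minutes at room temperature, mixed with 3.5 volumes of RLT and brought to 60% ethanol. With miRNeasy columns used for both halves, only the lysozyme samples should align with untreated RNA. On confirming this, I would prepare all sequencing samples, controls included, with lysozyme.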